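A long list of rare variants in viral RNA from a mosquito's artificial bloodmeal might suggest a diverse virus population. In some batches, however, many are probably oxidation damage. They pass the quality filters, and controls that never touched blood cannot expose them.

Lists of new RNA splice junctions also need caution. Alignment programs sometimes divide an unspliced read between neighbouring repeats, and the invented junction can recur across samples. In each case, abundant ordinary material yields a trickle of convincing errors, all counted as discoveries. Users of our wildlife survey facility should keep this in mind with requests like the following.

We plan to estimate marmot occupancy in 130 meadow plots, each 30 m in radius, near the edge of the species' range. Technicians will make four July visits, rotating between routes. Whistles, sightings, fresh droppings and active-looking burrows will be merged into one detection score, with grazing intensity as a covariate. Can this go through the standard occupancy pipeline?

The merged score treats all evidence as certain, although many sites may have nothing to detect. Vacant meadows are our undamaged bases and unspliced reads, and a carrying whistle or deserted burrow could supply the false discovery. Like a false junction, that burrow may recur without being right. We would suspect inflated occupancy and a diluted grazing effect, though their size needs measuring for marmots.

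Filtering out a whole sign type would cost real detections, so please revise the recording instead. Submit each sign separately, with every observation graded by fixed rules. A marmot clearly seen within the plot can be unambiguous, while distant glimpses, whistles and burrows alone should remain ambiguous. We will fit true and false detection probabilities per sign, using unambiguous records as confirmed occupancy to tell the rates apart. We will then rerun with no false positives, and with stricter grading, to show how far your conclusions depend on each assumption.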